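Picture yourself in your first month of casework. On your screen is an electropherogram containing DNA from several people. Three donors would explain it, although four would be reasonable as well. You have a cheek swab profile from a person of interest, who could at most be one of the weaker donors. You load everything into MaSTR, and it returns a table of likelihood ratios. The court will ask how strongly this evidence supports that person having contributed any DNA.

Report the Overall likelihood ratio, or LR, and let me show you why. For N unrelated unknown contributors, it equals (1/N) × Σᵢ Πₗ LR(i,l), where i is the position and l is the locus. Think of the positions as chairs. Seat your person in the first chair and multiply the LRs across every locus. Do that for each chair, then take the average. Any chair will do, provided they stay in it.

You will be drawn to the Simple LR, because it has been called "sub-source", while Overall has been called "sub-sub-source". But Simple keeps no record of the chair. That probably lets a stranger collect credit by changing seats between loci. For a clear major it hardly matters, but for minor or equal donors the gap can span several orders of magnitude. Put out one chair too many, and you should expect strangers to score above 1, even with excellent DNA. Their Overall LRs generally stay under or around 1.

So what do you do? First, verify the two definitions in your release, and make your template say "Overall LR".

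Second, take mixtures of known composition and analyse them with the right count, one under and one over. Note both statistics for donors and non-donors. Our knowledge here is slim, and it does not extend to relatives or automatically to other programs.

Third, challenge each model with many simulated non-contributors. No more than about one in x should reach x. If they keep landing above 1, find out why.

Fourth, run your evidence at every plausible count and disclose conclusions that differ. Undercounting often excludes real minor or equal donors. Overcounting usually shifts a true minor's Overall LR within a hundredfold either way, sometimes far more. An unchanging major cannot confirm your count.

Finally, rerun, expecting agreement within roughly a factor of ten, and reamplify trace samples when you can, because dropout can move the answer enormously.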